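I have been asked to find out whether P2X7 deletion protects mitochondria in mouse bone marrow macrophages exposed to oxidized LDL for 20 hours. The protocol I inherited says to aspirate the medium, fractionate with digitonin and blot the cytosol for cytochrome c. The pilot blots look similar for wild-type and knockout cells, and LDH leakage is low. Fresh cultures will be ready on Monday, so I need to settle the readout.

The aspiration step worries me. Macrophages shed microvesicles, and over 20 hours these could carry released cytochrome c away. If wild-type cells load more into them, their cytosol could match the knockout's despite greater release. Low LDH cannot settle this, because shedding leaves the plasma membrane intact. The evidence for such export is limited and comes from microglia, so I will check it here.

My main readout will be loss from mitochondria. I will divide mitochondrial cytochrome c by VDAC, after confirming that oxidized LDL leaves VDAC unchanged, and call that m. For each genotype, L = 100 × (1 − m_treated/m_untreated). I will report the difference in L with a confidence interval across independent preparations.

I will also keep every well's medium. Ten minutes at 800 × g and 4°C will recover floating cells for the harvest, and about 30 minutes at 10,000 × g will pellet vesicles. Blotting equal cell equivalents will show whether cytosolic and vesicular gains explain the mitochondrial loss. If they fall short, I will assay the remaining medium and call L net depletion.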